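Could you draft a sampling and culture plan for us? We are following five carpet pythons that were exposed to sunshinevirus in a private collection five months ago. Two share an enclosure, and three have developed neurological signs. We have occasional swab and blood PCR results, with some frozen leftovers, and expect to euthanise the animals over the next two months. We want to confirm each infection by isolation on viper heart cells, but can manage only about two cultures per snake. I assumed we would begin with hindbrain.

Plan around each snake's best swab, with liver and kidney as the second specimen. Months into infection, the hindbrain is the most dependable place to find lesions, yet it is unlikely to yield virus. Shedding continues and can be sampled many times.

1. Start taking combined oral-cloacal swabs into buffered saline every week, and freeze part of each. If a snake needs euthanasia sooner, take several swabs in the time available.
2. Run qPCR on the new swabs and your frozen leftovers, and rank them within each animal. Choose the highest load regardless of date. This choice matters most, because loads fluctuate and tend to drop after roughly seven months. No threshold is known to ensure growth.
3. Vortex that fluid, clarify it and pass it through a 0.45 µm filter. Culture it in medium with antibacterial and antifungal agents.
4. At necropsy, pool liver and kidney, homogenise and clarify them, and set up the second culture.
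5. Fix brain and lung for histology. Freeze spare tissue and swab fluid.
6. Process samples from uninfected animals as controls. Passage everything about weekly, look for syncytia, and confirm by qPCR of the supernatant.
7. If both cultures are negative, try another swab with a high load. Failure to grow virus from tissue does not rule out infection.
8. Compare swab and blood PCR for the pair housed together. Occasional weak swabs with negative blood may be contamination from the cage-mate, whereas established infection keeps both positive. Blood can lag by weeks, so retest before deciding.

Report a swab isolate as evidence of infectious shedding, without inferring that virus was present in the lesions. The evidence behind this order is limited, and swabs benefit from being picked across many dates, so record your own recovery by specimen type. Do not assume the same order for acute cases, other hosts or cell lines, or for choosing tissues for PCR.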